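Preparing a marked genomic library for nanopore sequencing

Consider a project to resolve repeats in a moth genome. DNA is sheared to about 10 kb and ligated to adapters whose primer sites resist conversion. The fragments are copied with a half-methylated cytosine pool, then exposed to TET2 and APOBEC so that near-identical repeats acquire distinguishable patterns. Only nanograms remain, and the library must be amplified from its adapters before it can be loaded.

The significant detail is the combination of 10 kb inserts with enzymatic deamination. Whatever the sequencer, such molecules must first pass through a long PCR, and conventional nucleotides may deliver few complete copies. Carrying 5-methyl-dCTP into this amplification can overcome the failure. Since the base is incorporated opposite guanine, no identifying marks are lost.

A reasonable initial formulation is 0.1 mM 5-methyl-dCTP, 0.1 mM dCTP and 0.2 mM each of dATP, dGTP and dTTP. The polymerase must be a long-range enzyme compatible with both uracil and the methylated substrate. Each extension lasts 10–15 minutes at 65–68 °C.

The effect is known only qualitatively, from targeted amplification, so a whole-genome library requires a pilot. Supplemented and unsupplemented reactions are sampled over cycles 15–30, and the earliest point giving sufficient full-length material is adopted.

The resulting DNA is artificially methylated, which may disturb nanopore basecalling. Read accuracy should therefore be checked on a small run, and methylation calls from this library should never be interpreted as the insect's own.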